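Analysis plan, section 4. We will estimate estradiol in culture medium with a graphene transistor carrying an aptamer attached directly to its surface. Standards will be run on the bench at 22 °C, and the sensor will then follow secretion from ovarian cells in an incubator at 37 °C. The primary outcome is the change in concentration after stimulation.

Cortisol aptamers in hydrogels on transistors can lose or reverse their response in buffer as temperature changes, despite a steady baseline. Our sensor may or may not behave similarly, so bench standards alone are insufficient. At both temperatures, we will measure blank, mid-range and near-saturating estradiol in medium, in triplicate on one device, subtracting a nonbinding strand's response. If sign and size agree at both doses, the bench curve will be used. Otherwise, we will attempt calibration at 37 °C and analyze secretion only if the response there is clear.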